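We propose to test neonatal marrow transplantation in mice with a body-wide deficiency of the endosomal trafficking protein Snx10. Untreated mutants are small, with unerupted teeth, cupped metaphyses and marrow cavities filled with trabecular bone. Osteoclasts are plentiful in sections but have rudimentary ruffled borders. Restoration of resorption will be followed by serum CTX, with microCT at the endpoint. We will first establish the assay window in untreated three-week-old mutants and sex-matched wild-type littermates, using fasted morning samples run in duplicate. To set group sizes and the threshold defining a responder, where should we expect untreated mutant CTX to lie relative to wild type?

Rudimentary ruffled borders and bone-filled marrow cavities indicate poor resorption per osteoclast, which initially suggests low CTX. But serum CTX reflects total release and clearance of collagen fragments, and these animals have abundant osteoclasts on a greatly enlarged bone surface. Fasting, matched littermates and duplicates control feeding, age and pipetting variation, but cannot make the marker specific for effective resorption.

The cupped metaphyses make me hesitate further, because they suggest rickets on top of osteopetrosis. Snx10 is also needed for normal gastric acid secretion, so a body-wide deficiency can impair calcium absorption while skeletal calcium is already hard to mobilize. I would expect low calcium, high parathyroid hormone and excess unmineralized matrix. Proteases can reach that collagen without acid first dissolving mineral, so numerous stimulated, defective osteoclasts, perhaps helped by other cells, could release substantial fragments without clearing a marrow cavity. Newly made collagen is less well detected by assays for isomerized CTX, which tempers the argument, but does not restore my confidence in a low baseline.

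This also affects your treated animals. A successful graft could restore resorption while reducing the abnormal collagen breakdown, leaving CTX unchanged or even lower. Marrow would not repair the stomach, so high CTX could equally persist with or without rescue.

I would therefore expect untreated mutant CTX to be at or above wild type, quite possibly elevated. I am only moderately sure of an elevation, but more confident that you should not power the study on a low baseline rising toward normal. Run your planned pilot with serum calcium and parathyroid hormone added, and leave CTX as a secondary measure with no responder threshold for now. Base group sizes and the definition of response on marrow cavity formation and bone volume fraction by microCT.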